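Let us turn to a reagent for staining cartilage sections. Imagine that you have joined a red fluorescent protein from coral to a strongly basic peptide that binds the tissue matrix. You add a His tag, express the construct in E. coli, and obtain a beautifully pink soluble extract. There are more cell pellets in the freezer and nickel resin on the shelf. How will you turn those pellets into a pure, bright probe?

Most of you would digest the DNA, spin and load immediately. But solubility does not guarantee binding. With a basic peptide attached, much of that pink may go straight through the column. The tag may be hidden, although nobody has established the mechanism.

The useful intervention comes before the centrifuge. Make the whole lysate 0.2% in sarkosyl, a mild anionic detergent, by adding one part of 2% stock to nine parts of lysate. With EDTA-free protease inhibitors present, let it mix gently for 15–18 hours at room temperature. Only then do you spin, filter, load and wash. Elute with a gradient to 500 mM imidazole, with 0.2% sarkosyl in the elution buffer too, and finish by dialyzing the detergent away.

You can gain considerably in both recovery and purity, and the protein can stay folded. Experience is limited to a handful of scaffolds, however. Run some untreated lysate alongside, and blot what each column failed to retain. Then confirm that your dialyzed probe is full length, unaggregated and just as bright per mole.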